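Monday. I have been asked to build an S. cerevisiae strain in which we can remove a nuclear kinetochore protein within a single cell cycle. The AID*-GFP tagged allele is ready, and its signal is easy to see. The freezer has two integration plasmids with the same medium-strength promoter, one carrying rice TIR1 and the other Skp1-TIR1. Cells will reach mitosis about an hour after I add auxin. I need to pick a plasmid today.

My instinct is the fusion, since tethering should help ligase assembly and works in fission yeast. In budding yeast, though, it can weaken degradation. I should expect nuclear clearance in roughly twenty minutes with plain TIR1 and two hours with the fusion, which misses mitosis. The price of plain TIR1 is losing about a third of the protein before auxin, whereas the fusion preserves it. I will take plain TIR1. These expectations rest on limited reporter evidence, so I will run a time course and compare uninduced signal with the receptor-free tagged strain.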